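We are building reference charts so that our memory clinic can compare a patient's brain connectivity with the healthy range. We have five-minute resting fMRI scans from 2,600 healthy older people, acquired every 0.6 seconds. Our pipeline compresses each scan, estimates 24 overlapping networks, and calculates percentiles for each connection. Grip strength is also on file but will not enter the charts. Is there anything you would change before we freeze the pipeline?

Raise the dimensionality to 100 and 150 modes in stochastic PROFUMO (sPROFUMO), and make sure those modes actually survive. With only 24, signals that behave differently must share a time course. That probably manufactures connections that vary from one healthy person to the next, which would distort your percentiles. The richer model still contains your broad networks, with their subcomponents laid over them. Expect fewer strong edges and much closer resemblance between people, despite the short acquisition.

Start by removing the compression if it is a subject-level SVD. Aim for about 5 mm FWHM smoothness throughout cortex and subcortex, and fit all 2,600 people, running 24 modes too for comparison. These preparations matter because classic PROFUMO can collapse to some 40 modes, and an upgrade alone may not cure that.

Next, count what remains after excluding empty and artefactual modes, both overall and per person. An individual map correlating less than 0.1 with the group map is probably noise. One exceeding 0.99 has probably fallen back on the prior.

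Give each of your 24 networks a unique spatial match in the larger fits, so that clinicians can find the familiar systems. Keep the leftover modes as well, including their links to those systems. Form partial correlations with a Tikhonov penalty of 0.01 initially, apply z = atanh(r), and compare the fits by correlating upper triangles across participants.

Then make sure that individuality remains. The group prior may account for an unknown share of the resemblance, and it could pull an unusual patient toward normal. Derive time courses by regression without that prior, repeat the comparison, and test whether people can be recognised from split halves of their scans.

Finally, freeze the model with the best cross-validated prediction of grip strength, which need not be the most consistent one. These expectations come from large cohorts, so the charts will need separate validation for individual patients.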